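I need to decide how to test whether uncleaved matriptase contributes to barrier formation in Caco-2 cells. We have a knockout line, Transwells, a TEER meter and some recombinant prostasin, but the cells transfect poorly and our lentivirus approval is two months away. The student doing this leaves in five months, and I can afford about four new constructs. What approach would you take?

I would make stable rescue pools with piggyBac, which needs only a few transfected cells. Order wildtype, uncleavable R614Q, catalytically dead S805A and the double mutant, and borrow transposase and empty vector.

Electroporate subconfluent cells at about 3:1 transposon to transposase, select using a kill curve, and check for comparable surface expression. Allow two months including cloning, then follow TEER for 21 days in three independent platings alongside parental cells, confirming with 4 kDa FITC-dextran.

Rescue by R614Q but not the double mutant means zymogen activity suffices, while rescue by both suggests a noncatalytic role. Keep prostasin to a separate arm, since it may bypass matriptase.

While cloning, confirm that your knockout has a barrier defect. If pools fail, move the inserts into lentivirus once approved.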